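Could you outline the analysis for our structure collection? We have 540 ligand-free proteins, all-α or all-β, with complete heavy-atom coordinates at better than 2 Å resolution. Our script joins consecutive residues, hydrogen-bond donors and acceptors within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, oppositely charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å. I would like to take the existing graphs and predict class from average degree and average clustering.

Your links represent specific chemical interactions, with hydrogen bonds counted out to 3.8 Å. That makes the existing graphs suitable for the straightforward analysis you propose.

These two averages lose their ability to distinguish the classes when residues are joined by loose proximity, as with Cα distances of 7–8.5 Å. Such graphs need a search over cutoffs, because they only work close to 5.5 Å. Yours tolerate hydrogen-bond limits from roughly 3.4 to 5.0 Å, and your setting lies comfortably inside that range. There is no reason to rebuild them.

1. Treat every graph as unweighted and undirected. A residue pair that meets several criteria still contributes one edge.
2. Obtain each protein's average degree as k = 2E/N, for E edges and N residues.
3. For a residue with d neighbours that share t edges among themselves, compute 2t/[d(d−1)]. Average over residues to get C. Assign zero where d is below two, and state that convention.
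4. Reserve whole families for testing, with both classes well represented. Homologues on both sides of the split would flatter the model.
5. Fit a logistic regression on k and C using the remaining proteins. Plot those points too, and expect the all-α proteins to lie higher on both axes.
6. Predict the reserved proteins once, and give the proportion correct for each class, together with your linking rules.

Most proteins should be assigned correctly, although the evidence for this construction is limited and may be optimistic. Your reserved families will provide the figure to quote. Keep your claims to well-resolved, ligand-free crystal structures of these two classes. If you later add α/β or α+β proteins, expect them to overlap both groups, so that two averages will no longer be enough to label the whole collection.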